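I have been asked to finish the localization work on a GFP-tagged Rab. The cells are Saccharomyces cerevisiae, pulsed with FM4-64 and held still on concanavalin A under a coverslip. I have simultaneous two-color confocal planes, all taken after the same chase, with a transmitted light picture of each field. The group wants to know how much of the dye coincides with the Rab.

Most people would score every stationary, healthy-looking cell, and I see no reason to do otherwise. I would hesitate with immobilized Tetrahymena, which can develop apparent multivesicular phagosomes that gather FM4-64 as the mount ages, particularly in polyethylene oxide. There I would inspect the dye channel and keep only cells with few or none. But these are budding yeast, which have walls and do not phagocytose. Any large stained rings are most likely vacuoles, the dye's normal destination. I will include all healthy, focused cells, threshold each channel, and calculate overlap as usual.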